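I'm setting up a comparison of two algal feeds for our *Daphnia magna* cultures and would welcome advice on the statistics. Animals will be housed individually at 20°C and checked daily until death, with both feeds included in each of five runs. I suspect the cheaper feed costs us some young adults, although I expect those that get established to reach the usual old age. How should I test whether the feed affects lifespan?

You are predicting an early difference that fades, which the usual logrank test can miss because later deaths dilute it. My advice rests on nematode diets, so first check in a pilot that mortality separates early and then converges.

If it does, prespecify the early-weighted generalized Wilcoxon test for your main runs. In R's survival package, use `survdiff(Surv(day, dead) ~ feed + strata(run), data = daphnia, rho = 1)`. Show logrank (`rho = 0`) alongside it. To say how much lifespan the cheaper feed might cost, use the Kaplan-Meier mean difference and its confidence interval, since a logrank p-value sets no limit.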